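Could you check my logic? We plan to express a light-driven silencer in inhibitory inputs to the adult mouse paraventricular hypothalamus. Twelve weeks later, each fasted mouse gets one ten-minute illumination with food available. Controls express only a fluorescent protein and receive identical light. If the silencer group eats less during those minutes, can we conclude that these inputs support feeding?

Most people would ask about heating, but your controls get the same light.

Lifting a restraint on cells in a months-long experiment raises another question, because accumulating injury can pass for a specific effect. In liver flukes, dividing cells stay scarce days after prolonged hydroxyurea is washed out, possibly because they have died. In your nucleus, deleting the GABA-A γ2 subunit in adults can kill neurons by weeks eight to twelve, probably through unrelenting excitation.

That takes sustained disinhibition, however. Your silencer sits idle in the dark, so the exposure lasts ten minutes, however long you wait beforehand. Compare intake between groups as planned. A reduction would indicate that these inputs support feeding after a fast.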